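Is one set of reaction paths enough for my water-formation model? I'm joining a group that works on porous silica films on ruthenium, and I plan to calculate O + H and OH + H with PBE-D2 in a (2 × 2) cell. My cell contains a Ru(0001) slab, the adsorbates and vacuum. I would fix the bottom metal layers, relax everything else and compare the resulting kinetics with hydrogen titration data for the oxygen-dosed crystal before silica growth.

Best answer: The detail that matters is that your cell has only vacuum above the adsorbates. You are modeling bare metal and comparing it with bare-metal data, so ordinary relaxation is right.

Your colleagues face an extra choice when they put a weakly bound porous film over the reaction. Under crystalline bilayer silica on Ru(0001), holding the film laterally raises the OH + H barrier by roughly 0.7 eV and makes water escape much faster. They should therefore compare a relaxed film with one whose atoms have x and y fixed, and take both through the kinetics, including hydrogen entry. You have no film coordinates to constrain and no pores for molecules to cross.

You can follow the standard procedure.

1. Optimize the slab with its bottom layers fixed at the bulk geometry. Those layers stand in for the underlying crystal. Check convergence with slab thickness, vacuum spacing and k-point sampling.
2. Relax O, H, OH and water at their plausible sites, and use the favorable arrangements to build endpoints for each reaction.
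3. Run one climbing-image nudged elastic band per step, with the adsorbates and upper metal layers free. Keep the same settings for endpoints and intermediate images so that their energies are comparable.
4. Confirm that each saddle has one imaginary frequency along the reaction direction. Use the real frequencies for zero-point corrections and prefactors.
5. Build the kinetic model with both surface reactions, their reverses, hydrogen adsorption and desorption, and water desorption. Molecules exchange directly with the gas.
6. Solve it at the temperature and pressure of the titration, and compare the oxygen removal rates. To find which steps control the result, scale each forward and reverse pair together. Leave out any hydrogen adsorption multiplier that your group fitted for the covered surface, because that fit does not transfer.

Go ahead with your single set of relaxed paths, and report it as the bare-metal reference.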